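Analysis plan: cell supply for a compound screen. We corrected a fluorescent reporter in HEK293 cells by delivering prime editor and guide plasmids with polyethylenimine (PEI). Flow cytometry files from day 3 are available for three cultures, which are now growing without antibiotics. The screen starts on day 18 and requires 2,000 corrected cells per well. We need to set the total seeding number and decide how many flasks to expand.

Seeding will be calculated from the stabilized corrected fraction. The day 3 value would probably leave wells short, because this fraction can fall substantially even when the edit is permanent and harmless. Corrected cells likely took up the most PEI and DNA, and so die or lag. That explanation is unproven, and we will measure our own loss.

1. We will repeat cytometry every three days until readings level off.
2. Cells per well will equal 2,000 divided by the late fraction. For provisional flask orders, we will use p/[p + (1 − p)2^d], where p is the early fraction and d is doublings lost. One lost doubling takes 20% to 11%, raising seeding from 10,000 to 18,000.
3. Sorted, recovered positives will be mixed 1:1 with sorted negatives and, separately, parental cells, then read every three days for twelve days. Steady mixtures beside a falling bulk culture will implicate delivery.

If supply is inadequate, we will try a gentler reagent, then an integrated editor under continuous selection. That editor will use the CAG promoter, since integrated CMV editors can underperform. Low editing after a week will trigger an expression check before any guide redesign.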